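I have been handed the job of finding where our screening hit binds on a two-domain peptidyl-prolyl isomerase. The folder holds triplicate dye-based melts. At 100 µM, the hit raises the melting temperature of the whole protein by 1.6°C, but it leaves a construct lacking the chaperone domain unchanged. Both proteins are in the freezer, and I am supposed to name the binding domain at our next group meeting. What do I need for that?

Shifts this small can come from molecules clinging loosely to a greasy domain. Even detergent could give one that vanishes on truncation, so I cannot name a site yet. I will melt both constructs with vehicle, hit, and 100 µM CHAPS, keeping buffer and DMSO equal. Detergents push melting temperatures up or down, and other labs' experience is mixed, so I need my own direction and size. If the patterns match, these melts cannot locate a site. Either way, I will name the domain only if surface plasmon resonance shows saturation at plausible stoichiometry.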